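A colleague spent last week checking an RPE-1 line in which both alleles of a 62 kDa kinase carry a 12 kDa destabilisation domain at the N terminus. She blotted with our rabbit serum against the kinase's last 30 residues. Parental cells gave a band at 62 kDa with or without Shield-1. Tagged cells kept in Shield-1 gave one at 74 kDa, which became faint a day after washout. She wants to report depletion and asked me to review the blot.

Her reading is sound. A serum against a short tail can mislead when a tag is fused to that same tail, because much of its binding may depend on the free terminal carboxyl group. The fusion can then be invisible even when it is abundant. Here the domain sits at the N terminus, so the tail ends exactly as it does in the native kinase. The 74 kDa band in Shield-1 matches the kinase plus its tag and shows that the serum sees the protein she wants to measure.

She can therefore quantify as usual with the serum she has. Using an exposure in the linear range, she should subtract background, normalise each fusion band to total protein in its lane, and calculate depletion as 1 − (washout signal / Shield-1 signal). Dilutions of the tagged Shield-1 lysate will show whether the faint band lies within the measurable range. If it falls below that range, she should give depletion as a lower bound. There is no reason to order another antibody.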